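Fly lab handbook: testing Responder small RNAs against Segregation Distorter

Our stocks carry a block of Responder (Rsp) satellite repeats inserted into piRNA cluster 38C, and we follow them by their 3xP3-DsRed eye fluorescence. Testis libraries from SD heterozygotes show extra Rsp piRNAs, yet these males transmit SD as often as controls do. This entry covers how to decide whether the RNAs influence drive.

1. Remove DsRed before interpreting the crosses. A strong promoter inside a cluster may yield RNAs that are sequenced but inactive, which extra reads or progeny cannot reveal. The evidence is one construct, with no tested mechanism, but checking is cheap.
2. Cross loxP-flanked lines to Cre, recover nonfluorescent chromosomes, and cross Cre out. Otherwise, edit out the marker. Confirm marker loss and repeat retention by PCR.
3. Retest parental, marked and excised chromosomes in one background, trusting the excised allele. Resequence testes and include an unmarked empty insertion, because host cluster output can fall.
4. Score at least ten males each as D/(D + wN), which corrects for viability. D and N count SD and non-SD offspring, and w is their ratio from heterozygous mothers.
5. Corroborate by raising native Rsp RNAs. Kipferl knockout counts only once replicated sequencing shows increased small RNAs in your genotype's testes. It affects other repeats, so it cannot stand alone.
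6. Try several SD haplotypes, since those that do not deplete Rsp RNAs may not respond.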